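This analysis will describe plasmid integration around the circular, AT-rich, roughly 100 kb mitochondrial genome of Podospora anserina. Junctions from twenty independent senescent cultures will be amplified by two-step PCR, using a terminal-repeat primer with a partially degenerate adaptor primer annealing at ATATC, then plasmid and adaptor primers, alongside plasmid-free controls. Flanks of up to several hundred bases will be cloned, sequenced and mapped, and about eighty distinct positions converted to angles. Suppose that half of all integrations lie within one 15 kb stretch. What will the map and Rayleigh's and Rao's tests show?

Semi-random PCR relies on there being an adaptor site near each junction, so the first thing to check is whether your genome supplies them. At roughly 70% AT, ATATC should occur about every 450 bases on each strand, which suits your flank lengths. Individual junctions will be missed, but erasing the cluster would take nearly sixfold poorer recovery across that entire 15 kb. Such a short motif is unlikely to be that uneven, and you can check it in the reference.

The tests were built for directions on a circle, and a circular map qualifies, whatever origin you choose. Senescent mitochondrial DNA does rearrange and amplify certain segments, which could skew recovery. However, counting distinct positions from twenty independent cultures limits the influence of any one amplified molecule.

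You should therefore see about forty positions in a 54° arc, against twelve expected under uniformity, with the rest scattered around the map. If those are spread fairly evenly, the mean resultant length will be roughly 0.4, pointing at the cluster, and Rayleigh's Z roughly 13, with p well below 0.001. Rao's spacing test should also reject uniformity, with U roughly 170° against about 132° expected by chance.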